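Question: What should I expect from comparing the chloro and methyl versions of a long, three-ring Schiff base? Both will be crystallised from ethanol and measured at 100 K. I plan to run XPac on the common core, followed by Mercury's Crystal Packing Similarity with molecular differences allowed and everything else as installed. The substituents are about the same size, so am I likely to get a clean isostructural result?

Best answer: Consider how much of each crystal those programs need to see before declaring a match. A test that can be satisfied by one portion gives the same answer whether the rest agrees or not, so it errs towards similarity.

For XPac, that portion can be alternate molecules, which repeat in three dimensions and therefore count as a 3-D construct. For Mercury it is a 15-molecule cluster, which, with something as long as your Schiff base, may never leave one double layer. You could thus see a 3-D construct with half the molecules unmatched, or 15 of 15 with the double layers stacked differently, and publish two distinct packings as one.

Your pair may well be isostructural, but nobody can predict that from the formulas. Swapping chloro for methyl doesn't always preserve packing.

To get an answer you can interpret, display the construct and see whether it skips any molecules. Then raise Mercury's cluster to between 20 and 30, starting at 20% on distances and 20° on angles, and confirm by eye that it reaches past the double layer. If only the layer is shared, expect mismatches beyond it, and describe the change in stacking. Write "isostructural" only if the construct contains all the molecules and the whole enlarged cluster matches, and give the number matched beside the RMSD.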